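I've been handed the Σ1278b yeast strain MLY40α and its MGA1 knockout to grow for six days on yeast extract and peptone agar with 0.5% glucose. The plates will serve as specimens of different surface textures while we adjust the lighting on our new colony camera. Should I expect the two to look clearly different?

This is a knockout in an old laboratory stock, where a forgotten mutation can supply much of what looks like one gene's effect. Indeed, MLY40α has a RIM15 stop that its partner MLY41a lacks. It does little alone, but greatly strengthens the weak effect of losing MGA1. Anyone measuring that gene's contribution with this pair would overestimate it.

That mistake requires a claim about the gene, and I'm making none. The camera needs contrasting surfaces, and it makes no difference whether one mutation or two produced them.

I expect a wrinkled parent and a much smoother knockout with some structure remaining. I'll plate both as supplied and set the lights on day six.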